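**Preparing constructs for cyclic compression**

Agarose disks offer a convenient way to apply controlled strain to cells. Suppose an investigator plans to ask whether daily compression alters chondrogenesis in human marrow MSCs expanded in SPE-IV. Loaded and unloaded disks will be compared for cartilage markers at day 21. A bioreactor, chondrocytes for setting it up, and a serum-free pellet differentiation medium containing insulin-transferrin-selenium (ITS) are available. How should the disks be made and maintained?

The most consequential choice comes before any load is applied. Serum-free ITS chondrogenic medium supports differentiation of these MSCs in pellets, yet in agarose the cells die in it. Carrying the recipe over unchanged would compromise both groups, and death in the loaded disks might be mistaken for mechanical injury. A rehearsal with chondrocytes may reveal nothing, as they appear to remain alive in the same gel and medium.

The remedy is to supply 5% SPE-IV from embedding to the end of induction. The cells then have good viability at day 10 and remain able to differentiate.

Begin with the medium. To high-glucose DMEM, add SPE-IV to 5%, ITS and penicillin/streptomycin to 1% each, sodium pyruvate to 1 mM, ascorbate-2-phosphate to 50 µg/mL and dexamethasone to 100 nM. Finish with BMP-2 at 50 ng/mL and TGF-β3 at 10 ng/mL.

Next, embed first-passage MSCs in 2% low-melting agarose at a density of 9 million cells/mL. Cast disks of 100 µL and immerse them in the complete medium once set. Renew it every day for the first three days and every two to four days afterward, until day 21. Assign disks from the same casting to the loaded and unloaded groups, and feed them identically.

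Choose a cellular readout. Without loading, most live cells recovered at day 21 contain procollagen IIB, although the gel shows no extracellular type II collagen. Matrix staining alone would therefore miss their differentiation.

Finally, reserve disks from both groups for live/dead staining, intact, on days 10 and 21. About half the cells freed by digestion at three weeks are dead, which may reflect either their release or late death in the gel. Counts from digests therefore cannot tell the investigator how many cells survived compression.

Fill both the bioreactor and the control wells with medium containing 5% SPE-IV, and let loading be the only difference between them.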